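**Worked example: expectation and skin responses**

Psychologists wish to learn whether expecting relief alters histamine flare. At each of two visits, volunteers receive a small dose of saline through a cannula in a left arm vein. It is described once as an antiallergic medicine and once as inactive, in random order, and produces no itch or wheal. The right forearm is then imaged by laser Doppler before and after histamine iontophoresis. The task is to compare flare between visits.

Begin by asking where the pretreatment went. Fluid injected into the skin under the scanner can create a flare of its own, even when there is no itch or wheal. An area near 3 cm² is typical for 100 µl of saline, rising about twofold with 1 mg furosemide. Such designs require unchallenged injection sites before any change in the challenge response can be interpreted. The magnitudes are uncertain and laboratories disagree, so investigators using that route should establish their own values.

In this example, the saline enters a vein in the other arm. The imaged skin receives nothing before histamine, and the standard paired analysis is appropriate.

For each visit, set a cutoff two standard deviations above the mean of the baseline pixels. Count the contiguous pixels exceeding it around the histamine site and convert the count to square centimetres. At matching times, subtract each volunteer's area under the inactive description from that under the medicine description. Report the mean difference and its confidence interval, and analyse itch as a separate outcome.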